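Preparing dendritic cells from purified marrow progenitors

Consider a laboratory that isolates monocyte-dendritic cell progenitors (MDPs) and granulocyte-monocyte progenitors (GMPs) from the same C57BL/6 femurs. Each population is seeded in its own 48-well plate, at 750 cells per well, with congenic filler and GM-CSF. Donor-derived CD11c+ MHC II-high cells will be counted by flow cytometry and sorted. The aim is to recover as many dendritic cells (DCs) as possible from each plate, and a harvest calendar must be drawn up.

The starting progenitor determines the harvest day. Collect the MDP plate around day 7. Maintain the GMP plate for up to three weeks, replacing half the GM-CSF medium every three to four days, and plan collection for days 16–21. GMP-derived DCs, which are mainly CD32b-positive, peak after the second week, so the customary day 6–9 harvest comes one to two weeks early. These timings derive from a single laboratory. Confirm them by comparing absolute donor DC numbers in replicate wells on days 7, 14, 17 and 21.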